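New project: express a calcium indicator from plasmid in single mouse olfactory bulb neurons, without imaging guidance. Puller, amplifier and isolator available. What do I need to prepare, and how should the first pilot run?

Use blind juxtacellular electroporation, finding cells by resistance and spikes, and get it working with a bright marker first. Prepare endotoxin-free CAG-GCaMP6s and CAG-tdTomato plasmids, since resting GCaMP is dim. Mix them at about 100 and 50 ng/µl in filtered internal solution (in mM: 125 potassium gluconate, 10 NaCl, 20 HEPES, 3 Mg-ATP, 0.4 Na-GTP; pH 7.3, 290 mOsm). Avoid saline or ACSF, which can give good contacts but no expression in cortex, and possibly in the bulb. Pull pipettes of roughly 8 to 12 MΩ. You'll also need pressure control, a pulse generator, recovery surgery approval and a switch that connects the pipette to either amplifier or isolator, protecting the headstage.

Pilot in three or four mice. Make a small dorsal craniotomy, enter with positive pressure, then reduce it to about 20 mbar and advance in 2 µm steps. Mitral cells are a good first target, roughly 200 to 350 µm deep, often firing with breathing. Stop when resistance rises by 8 to 10%, release pressure and check for spikes. If silent, try evoking them with 2 to 5 ms pulses of 10 to 200 nA. Once spikes confirm a neuron, give one train at −10 V, using 0.5 ms pulses at 50 Hz for one second. Withdraw slowly. Try five to eight mapped sites at least 200 µm apart, using agarose to limit pulsation.

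Check histology after five to seven days, expecting only a minority to express. If none do, check the solution, then repeat acutely with fluorescent dextran. No filling suggests poor contact or pulse delivery, whereas healthy fills point to the DNA or later cell death. Once labelling works, add a window and test odour responses.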